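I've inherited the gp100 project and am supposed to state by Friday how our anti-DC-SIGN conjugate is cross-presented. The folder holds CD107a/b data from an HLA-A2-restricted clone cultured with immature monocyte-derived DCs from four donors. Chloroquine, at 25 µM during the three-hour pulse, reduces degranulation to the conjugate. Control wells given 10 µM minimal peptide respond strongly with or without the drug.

That 10 µM of peptide catches my eye, because it probably saturates the clone. Chloroquine at this exposure can reduce surface HLA-A2, and such a control could sail through while scarce processed peptide drops below threshold. The effect isn't well established, so I need to look in our own cells.

I'll repeat the treatment, stain HLA-A2, and take each donor's background-corrected signal with drug over that with vehicle. I'll also retest the drug at a peptide dilution that matches the conjugate's response. If staining falls, or I can't get it done by Friday, my statement will be "chloroquine-sensitive, with processing and HLA-A2 availability unresolved."

The route will have to come from drugs that spare HLA-A2 and viability. I'll try 0.25 µM epoxomicin, 10 µM MG132 and 5 µM cathepsin S inhibitor, from 30 minutes before the pulse until washout.

These DCs were also all unstimulated. I'll duplicate the plate with 100 ng/ml LPS added with the conjugate, since proteasome dependence may appear only then. If both proteasome inhibitors reduce presentation, TAP blockade comes next.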